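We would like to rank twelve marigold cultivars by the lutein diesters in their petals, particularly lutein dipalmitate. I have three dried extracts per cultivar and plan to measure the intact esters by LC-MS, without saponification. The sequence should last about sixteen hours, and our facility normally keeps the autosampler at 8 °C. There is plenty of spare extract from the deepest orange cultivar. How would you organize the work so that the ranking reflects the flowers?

Most people would load the cold tray and let it run, because heat degrades carotenoids. With very apolar esters, that precaution can itself lower the result. In goji fruit extracts, zeaxanthin dipalmitate loses on the order of a tenth of its mass spectrometric signal per hour at 10 °C, whereas it is stable at 20 °C. It most likely crystallizes out slowly. Whether marigold lutein esters behave that way at 8 °C is not established, so check before committing your cultivars.

1. Dissolve some of the spare extract in the injection solvent you intend to use. Make it as concentrated as the detector's linear range allows, since a weak solution could stay dissolved when your richest samples would not.

2. Divide that one solution between amber vials and seal them. Starting from a single solution keeps differences between flowers out of the comparison.

3. Hold some vials at 8 °C and the others at 20 °C for sixteen hours, the wait your last sample would face.

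4. Inject from the cold and 20 °C vials alternately, several times each. Alternation keeps instrument drift from looking like a temperature effect. Do not rewarm or mix the cold vials, because they need to represent samples sitting undisturbed in the queue.

5. For each diester, compare the gap between the cold and 20 °C areas with the scatter among repeat injections. Cold areas that are lower by more than that scatter show that chilling costs signal.

Simply watching a control decline in the cold tray would not settle the matter. You could easily read that as degradation and conclude that the samples need more cooling. The vials at 20 °C supply the missing comparison.

If the cold vials read low, run the cultivars at 20 °C. If they hold up as well as the warmer ones, proceed with the facility's usual setting.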